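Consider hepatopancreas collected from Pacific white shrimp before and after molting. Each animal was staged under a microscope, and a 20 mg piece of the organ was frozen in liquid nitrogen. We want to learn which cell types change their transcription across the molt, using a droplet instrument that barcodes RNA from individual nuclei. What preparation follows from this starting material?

Each usable profile requires one free, intact nucleus. Freezing damages this tissue's cell membranes, and thawing in buffer releases its nuclei. The usual Tween-20 thus has little left to open and can instead destroy exposed nuclei. It follows that we omit both detergent and lysis incubation.

Only dispersal and cleanup remain. Thaw directly in 1 mL of ice-cold salt-Tris buffer, mince for one minute, and pipette for 30 seconds each with a P1000 and a P200. Since debris blocks channels, filter at 40 µm, then 20 µm. These timings are provisional, so confirm smooth nuclear outlines in a stained pilot.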